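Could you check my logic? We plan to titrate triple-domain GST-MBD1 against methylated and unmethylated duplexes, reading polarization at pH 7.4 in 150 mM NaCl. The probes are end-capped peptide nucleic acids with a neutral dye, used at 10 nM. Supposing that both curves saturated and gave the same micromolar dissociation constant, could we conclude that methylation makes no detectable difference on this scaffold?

Equal binding by a protein with repeated domains does invite a question. Several weak attractions to an oppositely charged target can add up and conceal a real preference. That is probably why this reader can lack methylation preference on DNA at 150 mM NaCl, yet distinguish full from hemimethylation at 400 mM with 1.5 µM protein. Results vary among labs, so anyone using DNA should check both conditions.

That explanation needs a charged probe, however. Your backbone has no phosphates, its ends are capped and the dye is neutral, so there is no backbone charge for added salt to screen. Keep your buffer, fit the curves as usual, and report no detectable preference on this scaffold under these conditions.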